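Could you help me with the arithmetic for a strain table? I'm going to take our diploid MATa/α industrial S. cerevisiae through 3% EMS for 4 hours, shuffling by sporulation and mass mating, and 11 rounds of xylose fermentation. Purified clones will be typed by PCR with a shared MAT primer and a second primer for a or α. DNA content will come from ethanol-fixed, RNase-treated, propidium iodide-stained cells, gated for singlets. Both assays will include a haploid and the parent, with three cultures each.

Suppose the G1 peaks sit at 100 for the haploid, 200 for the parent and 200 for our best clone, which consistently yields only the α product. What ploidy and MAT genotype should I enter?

Relative to the haploid, the clone contains 200/100 = 2 genome equivalents, matching the parent. A haploid accumulating in G2 could also peak at 200, but growing cultures would show a population at 100, whereas a diploid shows 200 and 400. Singlet gating limits the contribution from clumps.

EMS could have destroyed the a-specific primer site. However, even a rough 1,000 mutations across 24 Mb gives only about a 0.1% chance of hitting a given 20-base site, and many hits would still amplify. Homozygosis by mitotic recombination or genome duplication in an α spore is more plausible after mutagenesis, sporulation and prolonged selection.

Loss of the MATa-bearing chromosome III would also give only the α product. At roughly 0.32 Mb, its loss would move the peak from 200 to about 197, too little to resolve. However, monosomy usually carries a growth cost and tends to be repaired by duplication, so 11 rounds of competition favour two copies.

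Enter the clone as diploid (2n), MATα/α, with a note that the genotype is inferred from PCR and DNA content. It should mate with a MATa tester and fail to sporulate.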